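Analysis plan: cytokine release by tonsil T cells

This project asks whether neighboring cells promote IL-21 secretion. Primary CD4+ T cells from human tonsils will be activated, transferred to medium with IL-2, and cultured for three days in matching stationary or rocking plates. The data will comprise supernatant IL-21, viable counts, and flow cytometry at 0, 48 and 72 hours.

The rocked arm spends days in motion, which can reduce surface CD25 and ICAM-1 on preactivated CD4+ cells even with IL-2 supplied. Because secretion also depends on activation, a simple IL-21 ratio could exaggerate the role of contact.

We will first compute log2(rocked / stationary) for each marker's live-singlet intensity, by donor and time point. We predict negative values, but must check, since findings are mixed and may not transfer to tonsil cells. If the markers decline, IL-21 differences will be attributed jointly to motion, contact and activation state.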